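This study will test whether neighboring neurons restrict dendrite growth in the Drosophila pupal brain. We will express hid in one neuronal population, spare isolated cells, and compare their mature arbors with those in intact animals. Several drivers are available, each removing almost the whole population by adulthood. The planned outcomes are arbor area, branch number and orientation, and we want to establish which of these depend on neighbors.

We will select the driver by how much neighboring material it removes while dendrites are growing. Adult loss cannot settle this, because killing and clearance may take days, with roughly half the membrane signal persisting two days after onset. That estimate is provisional and will be checked in our cells.

Candidates will include a driver active at least 36 hours before growth begins. Brains coexpressing hid and membrane GFP, and controls lacking hid, will be imaged at the start, middle and end of growth and in adulthood. For a constant region and depth, R will equal mean GFP divided by mean neuropil counterstain. Loss at each stage will equal 1 − mean R(ablated) / mean R(stage-matched control).

The primary analysis will use the driver leaving the least signal across growth, provided neuropil layers and input targeting are preserved. A secondary analysis will compare phenotypes between drivers, with stronger effects after earlier removal suggesting masking by residual neighbors. Unchanged outcomes will be interpreted as neighbor-independent only for stages at which removal was largely complete.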